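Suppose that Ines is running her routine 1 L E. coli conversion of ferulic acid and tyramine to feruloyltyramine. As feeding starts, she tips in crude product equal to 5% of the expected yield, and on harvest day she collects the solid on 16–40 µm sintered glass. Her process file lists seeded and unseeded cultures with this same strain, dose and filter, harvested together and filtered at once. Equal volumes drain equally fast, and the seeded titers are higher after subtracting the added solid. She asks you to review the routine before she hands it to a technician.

The usual approach to a precipitating product is to seed it, and the flaw is that seeded feruloyltyramine broth tends to clog a coarse filter without yielding any more product. Someone with no comparison of their own should therefore omit seeds and filter fresh.

Ines has that comparison in her file. It uses her strain, dose and filter, and the cultures are harvested together, so broth age is matched. Both broths drain well, which leaves titer to decide the matter, and her titers favor seeding even after the added solid is subtracted. Her routine is sound and needs no further testing.

The technician should add the same dose at feed start and supply ferulic acid at about 5 mM/h with a 10% molar excess of tyramine. An early dip in respiration is to be expected even with seeds. When total product levels off and respiration fades, the technician should filter the fresh broth, wash once or twice with 30–50 mL of 2% HCl, and dry the cake. Approve the routine as written.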